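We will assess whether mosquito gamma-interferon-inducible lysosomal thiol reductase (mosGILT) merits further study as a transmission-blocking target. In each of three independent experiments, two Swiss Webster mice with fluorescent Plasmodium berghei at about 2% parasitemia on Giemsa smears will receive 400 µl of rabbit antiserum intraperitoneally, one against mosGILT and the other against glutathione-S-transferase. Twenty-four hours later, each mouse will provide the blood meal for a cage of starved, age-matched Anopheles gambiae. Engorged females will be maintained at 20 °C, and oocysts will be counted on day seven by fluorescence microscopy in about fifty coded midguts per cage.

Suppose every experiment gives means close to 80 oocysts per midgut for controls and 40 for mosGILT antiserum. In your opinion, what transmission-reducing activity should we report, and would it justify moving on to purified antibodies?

The parasites spend 24 hours in a mouse carrying rabbit serum before being swallowed along with circulating antibody. Rabbit IgG persists for days, so it will still be present. Gametes form within minutes of the feed, and ookinetes cross the midgut about a day later, with 20 °C suiting P. berghei throughout. By day seven, the survivors are countable fluorescent oocysts. Nonspecific effects of rabbit serum should be largely shared by the control.

The main concern is that each cage samples one mouse. Matching parasitemia does not exactly match gametocyte infectivity, which can also diverge during the wait, and a twofold difference within one pair is quite possible. To explain these results, however, chance would have to favour the control by nearly the same factor in three independent pairs. That is much less likely than a treatment effect, although the uncertainty must be based on three pairs rather than 300 midguts.

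The two antisera could also differ in something besides specificity for mosGILT. Nothing here particularly suggests this, and purified antibodies are the appropriate test.

The figure to report is about 50% transmission-reducing activity, calculated as 100 × (1 − 40/80), meaning a reduction in oocyst intensity relative to control antiserum. Prevalence should be given separately, since most mosquitoes will probably remain infected at these burdens. The result justifies moving to purified antibodies, ideally as a dose series against control IgG in membrane feeds from one blood pool, including lower parasite densities.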